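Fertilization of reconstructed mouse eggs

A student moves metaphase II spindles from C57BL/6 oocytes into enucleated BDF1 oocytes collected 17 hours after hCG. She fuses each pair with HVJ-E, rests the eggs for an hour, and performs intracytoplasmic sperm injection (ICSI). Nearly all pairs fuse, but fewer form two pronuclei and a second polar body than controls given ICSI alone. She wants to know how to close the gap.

The telling detail is the hour without sperm. Transfer can activate eggs even with HVJ-E, letting meiosis resume during the rest.

Inject the intact recipient first, away from its spindle. Move it immediately into 2.5 µM cytochalasin B for 5–10 minutes and remove its spindle. Expose half the donor karyoplast to HVJ-E for 40–60 seconds, insert it, press for 3–5 minutes, and wash thoroughly after fusion. Normal fertilization can then approach control levels.

Results differ among laboratories, so compare both orders within sessions, using eggs of matched age.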